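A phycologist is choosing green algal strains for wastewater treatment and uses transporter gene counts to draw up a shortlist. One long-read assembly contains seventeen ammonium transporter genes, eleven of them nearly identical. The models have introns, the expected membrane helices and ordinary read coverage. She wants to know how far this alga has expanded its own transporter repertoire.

First identify the whole stretch of DNA that repeats around the eleven similar genes. Align their flanks, collect further BLASTN matches, and extend a consensus both ways until the loci diverge, ideally with three loci supporting every part.

The reason follows from how annotation works. A predictor makes one model per locus. If a large DNA virus carrying one transporter is integrated n times, the list gains n transporters. Each can be spliced and intact, and each has normal coverage because it physically exists.

Those insertions also leave two measurable traces. An element of length L occupies about nL bases and creates about 2n boundaries with host DNA. Therefore, with M nonoverlapping bases matching the consensus and J boundaries, n ≈ M/L ≈ J/2.

A value near eleven suggests that the transporter multiplied as cargo. Establish viral identity through profile searches for polymerase, capsid and envelope genes, then verify each transporter's position inside the element. Count confirmed viral copies apart from the alga's repertoire. If no such element emerges, evaluate alleles and duplications as usual.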